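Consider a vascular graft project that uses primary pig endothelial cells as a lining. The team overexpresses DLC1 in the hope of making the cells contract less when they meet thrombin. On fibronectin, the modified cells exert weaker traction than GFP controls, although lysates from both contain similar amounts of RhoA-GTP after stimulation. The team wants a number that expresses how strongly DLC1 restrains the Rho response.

Write total active Rho as T = B + E, where B lies at the basal membrane and E lies elsewhere. Lysis reports only T. If B is a small share, or E increases, blocking the rise in B can leave T apparently normal. We must therefore observe B separately.

The sensor dT-2xrGBD binds endogenous Rho-GTP and accumulates wherever it forms. Because the sensor moves without brightening, we need total internal reflection fluorescence microscopy, which excites only the layer beside the glass.

Background-subtracted mean footprint intensity is then roughly F(t) = c[u + kB(t)], where c reflects sensor expression, u unbound sensor and k binding. Dividing by the prestimulus mean, F0, cancels c:

F(t)/F0 = [u + kB(t)]/[u + kB0].

This ratio follows basal activation but erases resting differences. It also assumes stable contact, which an inert membrane marker can check.

Accordingly, record 3 minutes of baseline, add thrombin, and compare ratios at 2 minutes across at least three independent experiments. Inhibition holds DLC1 near 1 while GFP and catalytically dead controls rise. Evidence on magnitude is slim, so pilot the pig cells first.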